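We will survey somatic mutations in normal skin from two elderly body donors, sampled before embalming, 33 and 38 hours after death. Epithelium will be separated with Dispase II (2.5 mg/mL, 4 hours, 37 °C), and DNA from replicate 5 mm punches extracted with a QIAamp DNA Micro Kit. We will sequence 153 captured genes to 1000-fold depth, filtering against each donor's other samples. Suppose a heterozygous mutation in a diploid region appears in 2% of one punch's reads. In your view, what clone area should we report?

A heterozygous mutation in 2% of reads means about 4% of the sampled cells carry it. A 5 mm punch covers 19.6 mm², so I get 0.79 mm², provided cell numbers per unit area are reasonably uniform.

Could the delay after death or the warm digestion distort that fraction? Some DNA degradation is plausible, but it should affect both alleles alike, and scattered damage is unlikely to produce the same change in about 20 independent molecules. A punch holds roughly hundreds of thousands of epidermal cells, so template should be ample.

I also wonder about dilution by other cells. Dispase separates epidermis from dermis, removing most stromal DNA. Melanocytes, immune cells and follicle remnants should cause only a modest underestimate, whereas they would need to supply half the DNA to make it twofold. That bias is probably smaller than the uncertainty from counting 20 mutant reads.

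I would report about 0.8 mm², equivalent to a circle 1 mm across, with a rough 95% read-sampling interval of 0.5 to 1.2 mm². I'd describe it as the clone's estimated area within the punch, since it could extend beyond the edge.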